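To learn whether a mother fly's mutation harms her embryos, geneticists compare hatching with that of the parent stock. But the inbred parent may hatch poorly too, apparently through very early arrest. Used as the sole control, it can hide real harm.

To identify a kinase's targets, biochemists often offer it protein made in *E. coli*. That protein may already bear phosphate, probably from bacterial kinases, suggesting false targets or masking real additions. Both methods trust a baseline that has properties of its own.

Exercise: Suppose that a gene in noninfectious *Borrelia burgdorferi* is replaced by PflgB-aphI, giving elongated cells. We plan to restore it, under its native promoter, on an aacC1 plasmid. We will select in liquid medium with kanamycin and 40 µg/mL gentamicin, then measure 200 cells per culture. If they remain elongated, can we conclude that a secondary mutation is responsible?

Solution: The mutant is our trusted baseline. Prior drug tolerance, like prior phosphate, would pass for something we added. We would measure untransformed cells and, as with the flies, wrongly clear the gene.

That risk is real, because PflgB-aphI can raise gentamicin's minimum inhibitory concentration from about 20 to 80 µg/mL, perhaps through a side activity of its enzyme. Growth at 40 does not demonstrate plasmid uptake. Titrate the mutant itself before transforming, with unmarked and aacC1 controls. Select with at least 80 µg/mL gentamicin and 200 µg/mL kanamycin, run a no-DNA control throughout, and measure cell lengths only in clones confirmed by PCR.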